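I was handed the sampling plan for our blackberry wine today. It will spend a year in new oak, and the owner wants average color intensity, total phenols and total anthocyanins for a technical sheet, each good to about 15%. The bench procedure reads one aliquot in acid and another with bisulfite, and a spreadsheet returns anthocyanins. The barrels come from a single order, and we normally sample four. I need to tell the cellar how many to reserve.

Four would do for phenols and color if their between-barrel coefficient of variation (CV) is near 3%. But that spreadsheet subtracts scaled sulfite-resistant color from total pigment color. Once about half the pigment has polymerized, little remains, and modest shifts in either reading move the answer greatly. In year-old red grape wine, that CV can be 30–50% even within one cooperage. At 40%, my four barrels would give about ±64%.

Those figures have a narrow basis and may not transfer to blackberries, so I need my own.

First, I will sample last year's barrels individually at twelve months and calculate a CV for each measure. I will also run HPLC or the pH-differential assay on the same samples. These can give CVs of only 3–10%, although the evidence is thin and the gap is unexplained. This check could save the most barrels, so it comes before reserving more or dropping anthocyanins.

Second, I will separate out bench noise. With m replicates, barrel CV² = observed CV² − assay CV²/m. If barrels dominate, extra cuvettes will barely help.

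Third, I will size for the most variable measure we must report. For a 95% interval of ±d percent, I solve n = (t × CV/d)², using n − 1 degrees of freedom and rounding up. For ±15%, a CV of 40% needs 30 barrels, while 10% needs five.

Should the owner want to detect a departure from a target, I will use n = (2.8 × CV/d)² for 80% power at 5% significance, doubled per group for comparing two treatments.

If we cannot afford the count, I will offer a wider anthocyanin interval, or lead with color intensity or polymeric pigments if those suit the sheet. Finally, I will recalculate the CVs from individual barrel means and report the intervals we actually achieve.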